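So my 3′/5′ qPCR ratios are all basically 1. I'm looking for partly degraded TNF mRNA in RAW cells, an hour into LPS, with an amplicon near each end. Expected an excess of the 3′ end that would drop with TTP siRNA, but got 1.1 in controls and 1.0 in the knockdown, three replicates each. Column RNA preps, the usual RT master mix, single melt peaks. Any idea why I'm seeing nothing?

Most likely your qPCR is fine and nearly all the TNF mRNA spans both amplicons. TTP promotes deadenylation and decapping, which your amplicons can't see, and XRN1 then clears the body so quickly that few intermediates exist. A ratio of 1.1 versus 1.0 is only 0.14 cycles, within ordinary noise.

Your timing also works against you. An hour into LPS, transcription is strong, nascent RNA adds 5′ signal, and p38/MK2 signaling restrains TTP. Priming may contribute too, since many master mixes contain oligo(dT), which underrepresents deadenylated fragments. Redoing the RT on your existing RNA with random hexamers alone checks that in a day.

Next time, knock down XRN1, alone and with TTP, and confirm both by western. After two hours of LPS, add 5 µg/ml actinomycin D and collect at 0, 15, 30 and 60 minutes. Include control siRNA cells and check them near one half-life, since cutting off new transcripts can enrich fragments even with XRN1 intact, though perhaps too little for qPCR. Calibrate both amplicons against a full-length in vitro transcript. A 3′ excess that appears with partial XRN1 depletion and shrinks without TTP would support your model, but the ratio could stay flat if full-length decapped RNA accumulates instead.

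For that reason, I'd make adapter-ligation 5′ RACE the main readout, as it detects monophosphate ends without interference from capped mRNA. If you mainly need to show that TTP destabilizes TNF, the half-lives from that chase will answer it.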